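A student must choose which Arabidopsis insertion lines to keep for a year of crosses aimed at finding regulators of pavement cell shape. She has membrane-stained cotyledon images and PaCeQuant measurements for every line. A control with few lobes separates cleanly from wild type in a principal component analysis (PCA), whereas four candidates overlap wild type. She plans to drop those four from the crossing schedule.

**1. Does the control justify dropping them?**

No. It shows that reduced lobing is detectable. Segmentation can fail more often on large, highly lobed cells, so a line with extra lobing may be represented mainly by its ordinary cells. She could discard the very genes that restrain lobing. Testing features individually, adding cells or keeping settings identical leaves this selection intact, and a constant correction cannot fix an error that varies with shape.

**2. What should she do before choosing?**

She should overlay the outlines on the raw images, count complete, in-focus cells that were missed or split in each genotype, and note their shapes.

The decisive step is to sample without the software. Blind to genotype, she draws a diagonal across each field and outlines in ImageJ every complete, in-focus cell it touches. A workable amount is 60 to 100 or more cells from 7 to 20 or more plants per genotype, in each of two or three replicates.

She measures area, circularity (4π × area / perimeter²) and solidity (area / convex hull area). Lower values of the last two generally mean more lobing. Within each genotype, she compares the methods' distributions, especially the large-area and low-circularity tails. Because diagonals favor large cells, she also compares detected and missed cells within her sample. Disagreement on cells measured both ways indicates outlining differences.

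Finally, she estimates each line's difference from wild type by both methods, with plants as replicates.

**3. When can a line be dropped?**

It can go when the independent sample's confidence interval excludes an effect worth pursuing. If detection depends on shape or the estimates disagree, her outlines decide, and automated lobe counts, widths and PCA describe only detected cells. Automation suffices if nearly all eligible cells are correctly outlined and the methods agree across shapes.

Evidence for the bias is narrow, and its size with other stains or software versions is unknown. PCA can also hide modest shifts by itself. Overlap calls for this check but does not demonstrate extra lobing.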